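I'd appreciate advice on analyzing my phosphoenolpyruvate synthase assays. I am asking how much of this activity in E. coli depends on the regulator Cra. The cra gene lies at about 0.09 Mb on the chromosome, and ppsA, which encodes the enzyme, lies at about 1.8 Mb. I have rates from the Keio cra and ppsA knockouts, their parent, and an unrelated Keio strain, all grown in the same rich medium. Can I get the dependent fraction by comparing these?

A library knockout lacks everything between its construction primers' homology arms, which can include part of an adjacent gene. That undermines a regulation experiment when the target or its promoter lies beside the deleted regulator. Your genes are about 1.7 Mb apart, so replacing cra cannot have clipped ppsA or its control region. Go ahead with the strains you have.

Take rates from the linear part of each assay, normalize them to total protein, and average across independent cultures. Calculate the dependent fraction as (parent − cra knockout) / (parent − ppsA knockout), and give an uncertainty interval based on variation among cultures. The ppsA knockout accounts for signal from other enzymes. The calculation assumes that this background is similar in the cra mutant, and a double mutant would measure it if you have reason to doubt that.

Check that the unrelated Keio strain resembles the parent, which argues against a marker effect. Then report the value as the share of activity that depends on Cra, directly or indirectly, in your medium.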